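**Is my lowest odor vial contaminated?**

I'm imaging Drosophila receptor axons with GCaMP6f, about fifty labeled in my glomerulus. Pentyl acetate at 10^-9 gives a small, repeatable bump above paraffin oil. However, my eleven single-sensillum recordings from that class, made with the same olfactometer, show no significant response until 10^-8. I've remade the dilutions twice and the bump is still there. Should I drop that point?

Keep it for now, because both measurements can be right. Roughly one added spike per neuron is easily lost in spontaneous firing, even after averaging eleven cells. Your glomerulus sums fifty axons on each trial, improving signal-to-noise up to sevenfold over one neuron, which can more than pay for the optical noise.

To check plausibility, pick a rate increase Δr allowed by your spike confidence interval and dose-response curve. Measure the trial-to-trial standard deviation of firing rate, σ, and compute d′ = Δr√N/σ. If Δr/σ were 0.3, fifty axons would give about 2, before losses to correlated firing and imaging noise.

Then take ΔF/F over all the labeled terminals together, average repeats per fly, and verify that the bump beats fresh solvent and grows with dose. A projection neuron response would strengthen the case. These checks matter because the advantage has little direct testing across odors and receptors.

If you go on to compare treatments, collect spike curves too. Terminal calcium can shift without firing changing, and vice versa.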